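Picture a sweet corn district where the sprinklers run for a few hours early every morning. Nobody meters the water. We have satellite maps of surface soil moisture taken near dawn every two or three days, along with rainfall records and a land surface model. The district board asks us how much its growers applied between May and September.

Your instinct may be to add water steadily until the model matches the satellite. But pulses can keep modeled soil wetter on average than an equal drizzle, probably because less evaporates. Your drizzling model then needs extra water to catch up. Just 0.01 cm³/cm³ can move the answer by a fifth or more, so you could finish about half too high, with beautiful weekly correlation.

So water the model when the growers water. Check for offsets over unirrigated land, without rescaling away the irrigation signal. For each 20-day window, draw about 100 amounts, balanced around a plausible value, and apply them during those morning hours. Weight each run by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Normalize, average the water inputs, subtract rain, and resample the states to continue. If the hours are uncertain, report the range across schedules.

Will your model behave this way? Results differ among labs, so find out. Simulate a known morning total, retrieve it under both schedules, and compare the seasonal bias.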